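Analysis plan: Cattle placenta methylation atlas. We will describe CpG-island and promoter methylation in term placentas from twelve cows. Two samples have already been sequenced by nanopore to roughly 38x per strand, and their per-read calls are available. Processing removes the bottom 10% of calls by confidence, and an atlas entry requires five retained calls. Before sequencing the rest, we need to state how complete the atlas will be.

Completeness will be counted within each genomic context. Mean depth cannot supply it, because rejected calls pile up at particular positions and can eliminate around a tenth of island sites despite ample reads. That rough figure is not established for cattle, so the two finished samples will provide ours.

We will hold the confidence cutoff constant across the genome, keep strands separate, and tabulate calls before (N) and after (V) filtering. The primary measure will be the fraction of all sites in a context that have N ≥ 5 but V < 5. Sites with N < 5 will get their own column. Contexts will be islands, GC-content bins, and promoters above and below an observed-to-expected CpG ratio of 0.6.

Regional summaries will be repeated without surviving sites that lost over 10% of their calls. Since dropout seems to favor unmethylated positions, island means will be marked as possibly too high. If the gaps compromise the atlas, we will evaluate a looser cutoff or a second caller before buying more depth, which may restore little.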